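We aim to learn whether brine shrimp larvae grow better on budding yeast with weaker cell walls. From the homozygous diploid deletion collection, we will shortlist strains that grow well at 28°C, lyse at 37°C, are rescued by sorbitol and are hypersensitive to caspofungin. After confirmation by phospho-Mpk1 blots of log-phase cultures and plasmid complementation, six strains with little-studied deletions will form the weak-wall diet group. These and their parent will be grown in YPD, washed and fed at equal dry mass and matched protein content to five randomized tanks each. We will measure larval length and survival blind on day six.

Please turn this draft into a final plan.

The feeding trial is carefully controlled, but the draft does not establish that the yeast will have weak walls when the larvae eat them. Lysis at 37°C, sorbitol rescue and caspofungin sensitivity identify cells that struggle to build or repair a wall while growing under stress. The feed will presumably be grown at 28°C, where these strains were chosen for doing well, and then placed in salt water, where they will barely grow and will have osmotic support much like that from sorbitol. Their walls could be perfectly adequate there.

The confirmation steps do not close this gap. Elevated phospho-Mpk1 reports a repair response, which can add chitin and cross-linking and may leave a wall harder to digest. The blots also describe log-phase cells, whereas a dense feed culture may have developed tougher stationary-phase walls. Complementation ties the phenotype to the deletion without showing that it persists in the feed. Some strains may well be fragile, but with little-studied genes I would not assume so, and a null result could simply mean that the diets never differed in wall strength.

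Other objections seem less serious. Equal dry mass and matched protein address the main nutritional differences, and six separate deletions make a shared unrelated effect less likely. Five randomized tanks and blind scoring are reasonable, and day six should allow several days of feeding after the yolk is spent.

For the final plan, keep the shortlist and tank design, but grow all feed at 28°C and harvest it at one fixed log-phase density. Before choosing the six strains, hold washed cells in tank water for one feeding interval, then measure their lysis rate in dilute buffer with Zymolyase against the parent, using three independent cultures. Admit only strains that consistently lyse faster, and return to the shortlist if too few qualify before hatching any larvae.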